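A poorly coordinated mutant mouse can stay on a rotating rod as long as a normal one, provided it has ridden the rod before. Practice possibly lets it compensate, so a challenge that topples a novice reveals little in a veteran.

Similarly, people shown emotional film clips before successive rounds of decisions keep reporting changed moods, while their choices are swayed less each round. Nobody knows why. In both cases, the first encounter overstates what continued challenge achieves.

**Worked case**

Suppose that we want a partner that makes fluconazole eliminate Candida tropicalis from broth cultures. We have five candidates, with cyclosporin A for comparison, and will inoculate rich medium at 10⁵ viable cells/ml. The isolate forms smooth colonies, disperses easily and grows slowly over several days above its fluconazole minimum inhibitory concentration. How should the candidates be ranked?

The drug pair corresponds to the rod or clip, and first-day killing to the novice's response. If killing fades, an early ranking will favour partners whose survivors recover. No common mechanism is implied, and the remedy differs: those experimenters want the fresh response, whereas we want the enduring one.

In C. albicans, early killing does not predict lasting killing. With fluconazole, cyclosporin A and brefeldin A can tie at 24 h, yet by 72 h the first permits regrowth while the second keeps counts at the detection limit. In C. tropicalis this is only a suspicion, which late counts will test.

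Plate washed samples on drug-free agar at 0, 24, 48 and 72 h. Rank by the log₁₀ fall from 0 to 72 h, and use cyclosporin A only as an early benchmark.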